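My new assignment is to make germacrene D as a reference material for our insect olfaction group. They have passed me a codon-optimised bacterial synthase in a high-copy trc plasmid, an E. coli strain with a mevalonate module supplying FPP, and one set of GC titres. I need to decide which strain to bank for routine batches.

I cannot assume those optimised codons deliver enough enzyme. With trc, the synthase may still lag, letting FPP build up and inhibit mevalonate kinase. I will start by moving the gene alone under T7 on a ColE1-type plasmid, choosing a DE3 host for its polymerase, and keeping the precursor module moderate with lacUV5 on p15A. That might triple output or add very little, and few enzymes have been checked. I will therefore grow a trc control with the same host and precursor module before banking the better producer.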